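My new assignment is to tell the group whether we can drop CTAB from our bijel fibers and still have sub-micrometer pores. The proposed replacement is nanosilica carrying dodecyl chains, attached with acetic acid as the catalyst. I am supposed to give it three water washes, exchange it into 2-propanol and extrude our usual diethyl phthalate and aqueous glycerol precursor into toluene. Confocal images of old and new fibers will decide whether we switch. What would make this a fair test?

I could easily reject the replacement for the wrong reason. Those washes leave grafted silica at about pH 3. With 13% coverage, that means pores up to roughly 10 µm, while bringing the dispersion to pH 8 first gets them below 1 µm. An as-washed sample alone would undersell the surfactant-free route.

I will aim for 13% and split the washed dispersion into three. One portion stays as it is, and the others go to pH 7 and pH 8 with 0.1 M NaOH, without overshooting. Only then does each get two rounds of centrifuging and redispersing in 2-propanol. If the favored explanation is right and the gain comes from negative charge retained in the alcohol, I am setting that charge at this step. Dried-film contact angles shift too little to help me choose.

I need to image the cores, since 13% at pH 7 still leaves central pores of several micrometers. Aligned water cavities will remain even at pH 8.

I will recommend dropping CTAB if the pH 8 fibers meet our specification from center to edge.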